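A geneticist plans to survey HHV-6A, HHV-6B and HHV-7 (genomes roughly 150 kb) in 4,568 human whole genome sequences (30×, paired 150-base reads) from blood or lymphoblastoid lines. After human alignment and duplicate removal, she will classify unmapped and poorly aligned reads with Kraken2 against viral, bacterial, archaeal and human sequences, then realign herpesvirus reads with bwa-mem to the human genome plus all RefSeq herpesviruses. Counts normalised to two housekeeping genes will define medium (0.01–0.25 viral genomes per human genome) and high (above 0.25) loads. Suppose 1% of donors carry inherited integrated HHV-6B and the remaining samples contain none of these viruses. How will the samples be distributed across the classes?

Let's turn the thresholds into reads, since what we actually count is sequence assigned to a virus. At 30×, something present once per diploid cell gets about 15× coverage. A 150 kb integrated virus therefore gives roughly 15,000 reads, or 0.5 viral genomes per haploid human genome after housekeeping normalisation. The high class starts at about 7,500 reads and the medium class at about 300.

Now we take the virus away and ask what could still supply 300 reads. The best candidate is telomeric DNA, because these viruses carry TTAGGG arrays near their ends, and a human library contains tens of thousands of telomeric reads, many poorly aligned. Against a purely viral reference, that could matter. Here, though, Kraken2 also holds human sequence, so shared k-mers provide no specific support for a herpesvirus. Surviving reads must then compete against the human genome again in bwa-mem. A few unusual variant repeats may pass both steps, but we would need hundreds per sample to reach medium and thousands to reach high, which is unlikely. Such strays would also pile up at the repeats, whereas a carrier's reads cover the whole viral genome.

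Could the same filtering hide a carrier? We would have to lose half the signal. The human-like repeats make up only a small part of the virus, and although HHV-6A and HHV-6B are about 90% identical, most 150-base read pairs contain enough differences to place them correctly. Inherited virus is present in every nucleated cell, so both blood and lymphoblastoid lines should show it.

We therefore expect about 46 samples in the high HHV-6B class, clustered near 0.5, and the other 4,522 or so below 0.01. The medium class should be essentially empty, with essentially no medium or high calls for HHV-6A or HHV-7.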